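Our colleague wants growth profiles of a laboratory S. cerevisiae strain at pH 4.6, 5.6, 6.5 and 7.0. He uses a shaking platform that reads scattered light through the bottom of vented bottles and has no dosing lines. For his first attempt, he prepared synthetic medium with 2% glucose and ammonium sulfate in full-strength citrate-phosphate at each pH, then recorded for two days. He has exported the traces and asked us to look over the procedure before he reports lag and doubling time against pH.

Repeat the run with an equal-weight mixture of ammonium sulfate and urea, and one-tenth as much buffer. At pH 7, even about 35 mM citrate-phosphate causes a long lag, so the present traces confound pH with inhibition by the buffer.

Diluting the buffer alone would let ammonium uptake acidify the cultures. Switching entirely to urea pushes pH upward and can markedly slow growth. Mixing the two preserves growth and cancels much of the drift, leaving little for the buffer to do.

1. For each liter, combine 1.7 g yeast nitrogen base without amino acids or ammonium sulfate, 20 g glucose, the usual drop-out supplement, 2.5 g ammonium sulfate and 2.5 g urea.
2. Before making up to volume, add 1 M Na₂HPO₄ and 1 M citric acid. The respective volumes are 9.4 and 5.3 mL for pH 4.6, 11.6 and 4.2 mL for pH 5.6, 14.2 and 2.9 mL for pH 6.5, and 16.5 and 1.8 mL for pH 7.0. The pH 6.5 amounts are interpolated. Keep this strength throughout the series, even though acidic cultures tolerate more.
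3. Measure each complete medium's pH and correct it with either stock. Sterilize by filtration, since heating breaks down urea.
4. Run a pilot in the same bottles beside ordinary unbuffered medium. Compare lag, growth rate and final density, and measure supernatant pH at inoculation, midway and at harvest. Expect a fall of a few tenths over two days, and up to about half a unit near neutrality.
5. Reduce the buffer if lag lengthens. If the neutral cultures drop too far, try a slightly higher starting pH or a larger urea share, although both adjustments are untested. Recheck whenever stocks change.

The pilot matters because the evidence covers few strains and vessels, and only 2% glucose. Report the measured pH range with each profile. Much tighter control near neutrality may require an instrument with active dosing.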